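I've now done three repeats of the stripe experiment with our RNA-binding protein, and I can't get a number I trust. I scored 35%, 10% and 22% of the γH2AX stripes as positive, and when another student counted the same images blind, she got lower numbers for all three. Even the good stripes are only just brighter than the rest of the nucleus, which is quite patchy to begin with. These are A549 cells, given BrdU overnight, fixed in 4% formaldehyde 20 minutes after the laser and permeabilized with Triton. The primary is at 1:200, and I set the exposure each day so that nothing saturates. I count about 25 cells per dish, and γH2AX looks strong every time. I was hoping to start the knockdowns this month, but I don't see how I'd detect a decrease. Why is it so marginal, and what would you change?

My best bet is that 20 minutes is too late. Many RNA-binding proteins arrive within a minute or two, then leave or are even excluded. Scoring the remnant by eye would explain your disagreement.

In order, I'd check:

- Timing. Fix at 2, 5, 10 and 20 minutes, noting when each field was hit.
- Masking by unbound protein. Before fixing, extract with cold CSK buffer containing 0.5% Triton for 3 minutes. Also try room temperature extraction with 0.3 mg/ml RNase A, which can clear patchy background but may remove RNA-dependent recruitment.
- Underexposure. If bright patches set your exposure, expose for the nucleoplasm and let them saturate, excluding them from analysis. Keep settings fixed between days.

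Comparing 5 and 20 minutes, with and without extraction, is the quickest test.

Then replace yes/no scoring with a measurement. Use γH2AX to draw a mask, and divide your protein's background-subtracted intensity inside it by that in the adjacent nucleoplasm. The same mask on unirradiated nuclei gives your baseline. Aim for 50 cells per condition in three experiments, comparing experiment means.

If it stays marginal, film a weakly expressed GFP fusion, so each cell is its own control. You can optimize the knockdowns meanwhile, including one against your protein to validate the antibody.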